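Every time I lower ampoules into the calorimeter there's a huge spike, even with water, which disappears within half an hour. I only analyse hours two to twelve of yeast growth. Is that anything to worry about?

No, that's normal. The ampoule goes in at a slightly different temperature from the calorimeter, and lowering it creates a little frictional heat. Both look huge to an instrument that measures microwatts. Seeing it with water confirms that it comes from loading, and it's gone ninety minutes before your analysis starts.

As long as your water trace is flat and near zero from hours two to twelve, carry on as you are. Just keep the time from inoculation to loading consistent, since the yeast are already growing while the signal settles.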